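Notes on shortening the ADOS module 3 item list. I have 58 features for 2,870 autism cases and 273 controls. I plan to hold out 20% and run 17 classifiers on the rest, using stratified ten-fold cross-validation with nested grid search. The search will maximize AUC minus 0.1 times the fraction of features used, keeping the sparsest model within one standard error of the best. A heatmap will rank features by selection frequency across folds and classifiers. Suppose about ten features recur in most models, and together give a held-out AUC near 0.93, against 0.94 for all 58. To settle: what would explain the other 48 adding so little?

ADOS items repeatedly sample a few related traits, chiefly social communication and repetitive behaviour. Once several good indicators of each are included, further items mostly repeat known information. Others, such as anxiety or overactivity, discriminate weakly, and any missing-answer indicators may barely vary.

The sparsity penalty could conceivably manufacture the shortlist. Each feature costs about 0.0017 AUC, so 48 cost about 0.083, which, together with the one-standard-error rule, strongly favours small models. However, the penalty charges every feature equally, leaving predictive value to decide which survive. Nor does it enter the held-out AUC. Had the discarded features contained much additional usable signal, the full model would have won by well over 0.01. The penalty can influence the list's length and choices between near-equivalent items, but cannot explain that small gap.

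With only about 55 held-out controls, the gap is imprecise, although a paired comparison on the same children is unlikely to conceal a large loss.

The likeliest explanation is therefore redundancy among correlated items, plus some features that carry little diagnostic information. About ten capture nearly all the discrimination these classifiers can extract from this sample. They form a sufficient set, though probably not a unique one, and omitted items may still be informative individually.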